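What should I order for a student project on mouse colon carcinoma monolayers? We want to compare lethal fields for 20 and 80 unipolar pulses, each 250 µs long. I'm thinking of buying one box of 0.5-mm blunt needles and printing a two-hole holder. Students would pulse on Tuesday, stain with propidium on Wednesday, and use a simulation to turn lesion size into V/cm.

**Best answer:** Buy 1.2-mm hollow stainless needles as well. At 250 µs, a killing train covers a 0.5-mm cathode in bubbles that your students won't be simulating, and the larger cathode gets rid of them. Print the holes 2.2 mm apart on center, with the small needle as anode.

Also move the staining to Tuesday. Lesions top out 2–4 hours after treatment and may be smaller by Wednesday, making the cells seem harder to kill. Use 75 µM propidium. Have students simulate the unequal pair at 1 V, measure outward from the anode center at right angles to the pair, and multiply the field at the lesion's edge by their voltage.

Other labs' results are mixed, so rehearse first. Watch the 80-pulse train at your top voltage, and go wider if gas remains. Stain different wells on each day, including unpulsed ones. Overnight shrinkage could reflect survivors moving in or stained cells resealing, so it calls for a second viability assay. Overnight growth calls for later staining. Otherwise, put a three-hour wait in the handout.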